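When you form spheroids by settling small numbers of cells in microwells, some cells may never reach the aggregate. In agarose wells cast on copper molds, roughly a tenth to a half of seeded cells can lodge on the sidewalls, and most of those are still off the bottom three days later. Treating the number seeded as the spheroid's starting number then overstates it, by up to about twofold.

The cause is probably damage to the gel during demolding, which would let walls catch cells even though agarose is non-adhesive. Shallow slopes or ledges could also hold them. Trapping can persist after the mold is polished or coated, so neither treatment guarantees clear walls.

Whatever the cause, measure collection in your own wells:

1. Count the cells delivered in test dispenses, then seed about five spare wells.
2. After about two hours, and again the next day, focus from rim to bottom and count cells outside the aggregate. Focusing only on the spheroid misses them.
3. Subtract those cells from the number delivered, and report the seeded and starting numbers separately, with the time of counting.

If losses are large and persistent, the first thing to try is shaping the wells with air. In air-formed, U-shaped agarose wells, HeLa cells all reach the bottom within about five minutes. Avoiding demolding is a likely reason but not an established one, since gel cooling also differs, and well shape and seeding method may too. Running both well types side by side with your cells will settle which collects better.

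Copy the whole recipe before varying it. Put 100 µL of 1.5% (w/v) agarose at 40 °C in each well of a 96-well plate. Blow filtered 25 °C air at 10.2 L/min for 30 seconds through a flat-tipped needle of 260 µm inner diameter, centered 3 mm above the liquid. Dispense 300 nL of continuously stirred cell suspension directly into each cavity. Then repeat the wall check.

Don't assume that the losses with copper molds carry over to PDMS, printed or commercial molds, or to other well shapes and gel strengths. Check those first, and don't use the range above as a correction factor.

In any well, molded or not, the delivered count is a fair starting number when imaging shows essentially no cells outside the aggregate. In that case, keep your wells and your count. If cells remain stranded, subtract them or try air-formed wells. Until you have looked, report the number as cells seeded and treat it as an upper bound.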